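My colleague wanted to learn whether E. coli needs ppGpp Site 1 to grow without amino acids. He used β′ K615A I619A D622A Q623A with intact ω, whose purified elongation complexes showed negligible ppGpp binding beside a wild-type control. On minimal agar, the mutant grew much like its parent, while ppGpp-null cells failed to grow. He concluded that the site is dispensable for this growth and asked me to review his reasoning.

Accept the conclusion and report the plates as they stand. A weak phenotype can mislead when an allele leaves the guanine pocket largely intact and binding goes unmeasured, as can happen with the traditional Site 1 mutant. His substitutions remove guanine recognition, and loss of binding is already established in the elongation complex. The ppGpp-null control also shows that the medium can reveal a defect. The ordinary reading therefore holds, and no further allele is needed. Site 1 is dispensable for growth without amino acids under his conditions.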